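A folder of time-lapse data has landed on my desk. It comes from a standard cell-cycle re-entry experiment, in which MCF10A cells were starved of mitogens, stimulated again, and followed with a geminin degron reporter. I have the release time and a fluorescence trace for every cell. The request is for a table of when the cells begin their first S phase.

The starvation matters here. In cycling cells I could treat the reporter's upturn as entry, but on the first pass after release, EdU only becomes detectable about an hour later. Raw onsets would make my table early.

I'll calculate onset + one hour − release time and flag the hour as an assumed population offset, since evidence for it is sparse. To verify it, I'll request a brief EdU pulse at the end of a matching movie and see how long after onset the median signal rises and holds above G1 levels.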